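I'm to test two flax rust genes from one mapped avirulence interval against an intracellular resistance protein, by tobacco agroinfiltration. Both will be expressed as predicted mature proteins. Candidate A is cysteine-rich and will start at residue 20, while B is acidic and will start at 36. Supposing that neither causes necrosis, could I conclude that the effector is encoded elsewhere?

I'd be judging each gene by one edited version, trusting that the edit touches nothing else. But biological parts often serve several purposes. Malaria parasites made male-sterile by deleting map2 also show a shortfall of that line's barcode in mosquitoes, possibly because later development suffers too.

My edits are aimed at secretion. B loses 35 residues, which is a lot for a signal peptide, and the last few might keep it stable or recognisable. I could walk away from the right gene.

So no, I couldn't. Just four residues at a distant predicted boundary can separate no response from strong necrosis, and the uncut protein may work too. I can't rely on uncut proteins alone, since some are recognised only when trimmed. I'll get both coding sequences from start to stop, build full-length and predicted mature forms, and add B versions starting at 21, 26 and 31. All will go into one vector, for testing with and without the resistance gene beside a known pair.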